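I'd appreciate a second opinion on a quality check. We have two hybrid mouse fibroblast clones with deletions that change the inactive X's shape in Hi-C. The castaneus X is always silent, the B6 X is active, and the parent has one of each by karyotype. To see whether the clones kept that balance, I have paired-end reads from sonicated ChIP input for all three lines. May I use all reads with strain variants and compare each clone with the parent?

Read counts track copy number as long as each homolog yields fragments at a comparable rate. Hi-C can break that condition because the inactive X yields surplus cis contacts, sometimes more in edited clones than in their parent, and then only trans pairs should be counted. Your reads are ChIP input, which involves no proximity ligation, so go ahead as planned.

1. Filter all three libraries identically for duplicates and mapping quality.
2. Count all informative fragments by strain and chromosome, once per fragment.
3. Look over the autosomal allele ratios and set aside any clearly unbalanced chromosome.
4. For each line, calculate R = (castaneus X/B6 X) / (castaneus autosomal total/B6 autosomal total).
5. Divide each clone's R by the parent's R, which removes shared mapping bias on the X.

Read a result near 1, allowing for the variation among autosomes, as preserved balance. A clear rise toward 2 suggests cells with another inactive X and deserves follow-up. Metaphase spreads will settle the absolute number if you need it.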